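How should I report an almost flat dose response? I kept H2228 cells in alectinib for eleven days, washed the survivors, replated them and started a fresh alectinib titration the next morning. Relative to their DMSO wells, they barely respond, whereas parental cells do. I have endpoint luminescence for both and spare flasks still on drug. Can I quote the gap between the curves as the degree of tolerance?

First find out whether ALK was active in those DMSO wells. Its phosphorylation can remain suppressed a day after alectinib is removed, so you may be comparing inhibited cells with other inhibited cells. That flattens a curve. Hypothetically, if the control signal is down by a fifth, a true viability of 70% reads as nearly 90%.

Put your spare cells through the same washing and replating. Collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout. Measure phospho-ALK over total ALK, including untreated parental cells and survivors left on drug. Using those ratios, recovery is (washed − on-drug)/(parental − on-drug). Phospho-ERK cannot stand in, because bypass signalling can restore it while ALK is off.

Repeat the titration as soon as recovery approaches one, beside parental, on-drug and freshly washed cells, and report change from starting counts too. An arbitrary long rest is risky because tolerance itself wears off.

Your cells may well be tolerant. The size of this bias has not been established, so your present curve cannot be corrected by a fixed factor.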